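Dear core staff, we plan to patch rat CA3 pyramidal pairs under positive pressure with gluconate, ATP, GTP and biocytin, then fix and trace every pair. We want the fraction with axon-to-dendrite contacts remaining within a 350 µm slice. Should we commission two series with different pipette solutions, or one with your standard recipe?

Slicing cuts axons, but since you want the contacts remaining within the slice, that loss is no error.

The other consideration is that our solution reaches living cells before anything is measured, and such exposure can quietly change their function. Here, whole-cell recording can hide excitatory connections, possibly through escaping ATP and GTP. It yields 1% or less where nucleotide-free pipettes or voltage imaging yield 4–5%, so a low response rate needs testing before it is attributed to biology or slicing.

To bias your answer, though, suppressed transmission would have to affect what is counted or which pairs are included. You will trace every pair, and an axon touches a dendrite whether or not it transmits. Order one series with our standard recipe. We will fill, fix and trace as usual, and report the fraction as anatomical contacts, which are not all synapses.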